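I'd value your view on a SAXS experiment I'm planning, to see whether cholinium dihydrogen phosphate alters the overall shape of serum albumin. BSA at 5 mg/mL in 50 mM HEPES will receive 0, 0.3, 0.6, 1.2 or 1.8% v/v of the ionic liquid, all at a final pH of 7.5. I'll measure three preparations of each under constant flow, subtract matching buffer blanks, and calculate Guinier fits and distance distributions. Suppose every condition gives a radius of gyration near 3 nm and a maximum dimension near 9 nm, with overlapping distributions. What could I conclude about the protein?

An Rg near 3 nm and a maximum dimension near 9 nm are about right for folded, mostly monomeric BSA. Could the additive be contributing scattering of its own? Ionic liquids with long alkyl or fluorinated tails can form micelles, which subtract poorly if the protein changes how they assemble. But cholinium and dihydrogen phosphate are small, hydrophilic ions with no such tails. At your highest dose, roughly 0.1 M, they are simply dissolved salt, giving a slight change in background that your matched blanks remove.

The pH is fixed, flow limits radiation damage, and three preparations show your repeatability. Unfolding or appreciable aggregation would raise Rg and extend the tail of the distance distribution, while a substantial domain rearrangement would reshape it. Overlapping distributions therefore tell you more than the two size values alone.

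You could conclude that, in this buffer at pH 7.5, cholinium dihydrogen phosphate up to 1.8% v/v causes no detectable change in BSA's overall size or shape. At SAXS resolution, the protein keeps its compact, native-like form.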